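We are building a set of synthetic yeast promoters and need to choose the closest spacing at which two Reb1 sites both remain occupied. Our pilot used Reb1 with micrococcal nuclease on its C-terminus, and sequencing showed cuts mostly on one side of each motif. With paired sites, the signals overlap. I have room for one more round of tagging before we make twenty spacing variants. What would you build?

I would build an N-terminal fusion with the full linker of about 33 residues, triple FLAG included. Switching ends can turn Reb1's one-sided cutting into symmetric cutting, giving you a second view of each pair.

Trimming the linker is the obvious alternative, but expect Reb1's pattern to stay much the same. The tether starts at the terminus, whose position and flexibility seem to matter more. On other proteins, trimming can eliminate cleavage. The evidence is limited, so try a short version only beside the long one.

Before making variants, confirm that calcium produces a genomic smear by about 2.5 minutes, when free nuclease barely does. Then sample at 10–60 seconds and select the best contrast at known sites.

Scale per-base fragment ends by genome size over mapped fragments, and subtract the identically scaled free nuclease control. For each fusion, average strong, isolated motifs in one orientation. Use those profiles and single-motif mutants to judge occupancy at each spacing, since two peaks may come from one site.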